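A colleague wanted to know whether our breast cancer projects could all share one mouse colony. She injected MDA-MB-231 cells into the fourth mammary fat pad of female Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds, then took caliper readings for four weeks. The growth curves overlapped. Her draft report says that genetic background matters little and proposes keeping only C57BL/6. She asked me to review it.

The conclusion goes beyond her data. Even with narrow confidence intervals, she could call these hosts interchangeable only for fat pad tumor size at that dose and time. This line can grow similarly across strains in the fat pad, yet much better in NOD than in C57BL/6 under the skin. Moving everything to the flank would leave another gap, because an effect of host integrin α11 loss can appear only in the fat pad. The evidence for these patterns is narrow, so she should check in her own mice.

Before closing any colony, she should randomize age-matched females within each strain to flank or fat pad. Each should receive 2.5 million cells in 100 µL of phosphate-buffered saline, without Matrigel if engraftment allows. She should measure for four weeks and compare around day 21, before large tumors ulcerate.

The analysis should model log volume against strain, site, time and their interactions, with mouse as a random effect. Her report should test the strain-by-site interaction and give strain ratios with confidence intervals for each site.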